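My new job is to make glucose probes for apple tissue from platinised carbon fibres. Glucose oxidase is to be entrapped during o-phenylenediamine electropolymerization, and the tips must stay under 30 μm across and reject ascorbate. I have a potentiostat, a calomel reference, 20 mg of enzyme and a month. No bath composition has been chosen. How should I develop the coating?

The same film must exclude an interferent and retain a catalyst. Whenever one process delivers two properties, tuning it by the easier measurement can sacrifice the other unseen, particularly if the measured property levels off early.

Sealing levels off early here, since a few millimolar monomer can suffice. If I looked for the weakest bath that blocks ascorbate, I might end up with well-insulated fibres that hardly sense glucose.

On platinum-iridium wire, active loading can be much better with concentrated monomer, regardless of the lower enzyme-to-monomer ratio. A 10 mM bath can give about fifty times less sensitivity than 300 mM, with similar blocking, while enzyme at 300 mM can be cut fivefold without penalty. Published trends conflict, and a rough fibre may behave differently, so I need my own comparison.

I'll start with 300 mM monomer and 1 mg/mL enzyme, at +0.7 V for 15 minutes. Then I'll try 100, 30 and 10 mM on several fibres each, always alongside undiluted controls. I'll calibrate them all with glucose and select the lowest ascorbate-to-glucose current ratio.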